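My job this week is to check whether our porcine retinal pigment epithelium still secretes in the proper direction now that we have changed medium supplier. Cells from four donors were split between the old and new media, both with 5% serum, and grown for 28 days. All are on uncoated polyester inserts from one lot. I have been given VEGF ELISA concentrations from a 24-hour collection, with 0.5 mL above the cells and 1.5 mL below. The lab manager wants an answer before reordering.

The standard score is the basal:apical VEGF ratio, whose weakness is that collections of a few hours can make polarized cells on coated inserts look unpolarized. Ranking coatings would therefore call for BEST1 localization. My inserts are all bare and were sampled after a full day, so that concern does not apply.

I will multiply basal concentrations by 1.5 mL and apical concentrations by 0.5 mL, divide the basal amount by the apical amount, and compare media within each donor. Ratios above one mean that secretion is mainly basal, as expected.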